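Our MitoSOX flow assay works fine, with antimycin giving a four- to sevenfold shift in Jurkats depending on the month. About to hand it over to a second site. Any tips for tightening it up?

That's a healthy assay, so I'd mainly write down exactly what you do. Fix cell density and passage range, dye concentration (ideally around 1 µM, if you aren't committed to another), loading time, antimycin dose and the interval to acquisition, since signal keeps developing.

Send the second site your Jurkats and matching reagent lots. MitoSOX oxidises once dissolved, so use fresh or single-use aliquots kept dark. Ageing dye raises the baseline and could explain some of your monthly variation.

Match lasers and filters where possible, track settings with beads, and share a gating template for live singlets. Include unstained, vehicle and antimycin tubes every run, and compare fold changes in background-subtracted medians. Agree a pass mark, perhaps threefold, then do three parallel runs before starting real samples.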